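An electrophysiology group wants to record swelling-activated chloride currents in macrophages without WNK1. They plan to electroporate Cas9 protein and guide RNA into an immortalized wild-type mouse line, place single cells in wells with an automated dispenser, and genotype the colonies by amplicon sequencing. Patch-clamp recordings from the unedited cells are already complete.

Start with macrophages lacking NLRP3, ASC or caspase-1, and record new controls from that parent.

Question 1. Why change lines?

Answer. WNK1 loss promotes inflammasome activation, probably killing nulls as colonies grow, however Cas9 is delivered.

Question 2. What yield should the group then expect?

Answer. Around a fifth of clones may be null, so screening 30 to 40 is reasonable. The estimate is tentative and needs checking against their sequencing.

Question 3. What if the inflammasome must stay functional?

Answer. They should expand floxed Wnk1 cells, induce Cre, and record promptly without cloning.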